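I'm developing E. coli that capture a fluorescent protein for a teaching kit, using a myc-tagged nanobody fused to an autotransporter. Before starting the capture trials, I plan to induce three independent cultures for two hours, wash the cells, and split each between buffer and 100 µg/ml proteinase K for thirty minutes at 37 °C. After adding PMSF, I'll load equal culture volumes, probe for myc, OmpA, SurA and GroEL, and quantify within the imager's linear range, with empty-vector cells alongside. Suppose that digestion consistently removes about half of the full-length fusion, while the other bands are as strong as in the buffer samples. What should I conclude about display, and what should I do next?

That result would be good evidence that a substantial share of your fusion reaches the surface. The main alternative is that proteinase K entered damaged cells, but it should then have attacked SurA and the periplasmic domain of OmpA. Both remaining intact argues strongly against that, and unchanged GroEL makes lysis or unequal loading unlikely. Digestion after lysis should also have affected those controls, while the empty-vector cells establish that the myc band is yours.

Be more cautious about the surviving half. It could be fusion still inside the cell, or surface protein whose cleavage sites are shielded by folding or lipopolysaccharide. A blot also cannot distinguish every cell displaying half its fusion from half the cells displaying nearly all of it. You can therefore say that about half of the full-length fusion is accessible under these conditions, which is probably a lower estimate of the exposed share.

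You could pursue that remainder with a digestion series or fractionation, but neither is likely to change your next step. A teaching kit needs enough working nanobody to give a visible signal, and half of a reasonably expressed fusion could easily supply that. The more relevant risk is that the exposed nanobody is misfolded or sits too close to the membrane to bind. Protease sensitivity cannot settle this, whereas your capture trial tests it directly, since a fluorescent protein is too large to cross an intact outer membrane.

Go on to the capture trials with the same construct and two-hour induction. Incubate the cells with the fluorescent protein, wash them, and compare their fluorescence with that of empty-vector cells at equal density. If the nanobody cells are clearly and reproducibly brighter, you have the functional display your kit needs.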